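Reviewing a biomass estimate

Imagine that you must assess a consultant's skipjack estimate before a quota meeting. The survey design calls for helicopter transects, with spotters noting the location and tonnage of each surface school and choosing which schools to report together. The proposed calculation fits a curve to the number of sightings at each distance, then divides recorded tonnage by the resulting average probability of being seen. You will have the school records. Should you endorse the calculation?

Sighting counts are produced jointly by what spotters see and how they parcel it up. Tonnage is unaffected by the parcelling. For juvenile southern bluefin viewed from aircraft in calm, clear weather, sightings decline across several miles while total schools and biomass hardly change. A falling curve is therefore insufficient grounds for raising tonnage, and the stakes are large: an unwarranted divisor of 0.8 adds 25%.

Whether skipjack seen from helicopters follow suit must be judged from the records. Request total schools and tonnage in equally wide distance bands, based on individual school locations, with intervals bootstrapped by transect.

If the intervals exclude a material decline over some range, request an uncorrected strip calculation there. It should consistently include whole sightings having any school inside, with a similar outside share each survey, and give a comparable trend at half the width. Present it as a relative index, a practical alternative that may or may not be the more accurate one.

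Support detection modelling if the totals fall. If they are level, withhold endorsement of the uplift and bring the strip index to the meeting.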